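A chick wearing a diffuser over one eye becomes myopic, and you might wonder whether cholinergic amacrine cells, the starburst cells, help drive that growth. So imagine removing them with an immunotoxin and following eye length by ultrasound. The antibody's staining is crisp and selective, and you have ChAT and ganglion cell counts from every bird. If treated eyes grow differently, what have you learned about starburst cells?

You can't say until you've looked farther out. An antibody can stain cleanly while its conjugate wipes out most horizontal cells along with the target, leaving photoreceptors apparently untouched. The evidence is slim and mammalian, so test your birds. Use control retinas to choose markers covering horizontal cells, trying calretinin and calbindin. In matched vertical sections, count each class per millimeter and work out one minus the treated-to-control ratio. Confirm surprises with another marker. If horizontal cells are badly depleted too, you may attribute the growth change only to the injection.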